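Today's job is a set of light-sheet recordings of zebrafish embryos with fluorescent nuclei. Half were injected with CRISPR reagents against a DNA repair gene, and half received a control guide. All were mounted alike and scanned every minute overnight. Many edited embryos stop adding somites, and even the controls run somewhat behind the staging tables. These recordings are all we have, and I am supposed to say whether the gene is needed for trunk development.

My instinct is to subtract the controls, since the scanning was identical, but that assumes equal tolerance of it. Embryos with weakened repair might stall only when illuminated, and the lagging controls already hint at stress. I will split both injection groups from each clutch between the microscope and the incubator, at matched temperature, and count somites at one age. Then I will compare the control minus edited gap across conditions. Whatever persists unscanned belongs to the editing. If it vanishes, with a tight confidence interval, I will call the stall imaging-dependent.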